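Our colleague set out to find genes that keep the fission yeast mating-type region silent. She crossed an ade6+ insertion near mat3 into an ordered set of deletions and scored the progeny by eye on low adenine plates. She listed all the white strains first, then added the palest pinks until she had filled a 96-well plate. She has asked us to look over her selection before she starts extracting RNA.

**Review:** The white strains are sensible choices, but the pinks could waste much of her effort. With a pericentromeric reporter, middling growth without adenine is roughly fourfold richer in known silencing genes than middling colour. She should replicate the full set onto adenine-free plates, sort growth into four classes from strong down to wild type, and keep the upper two regardless of pigment. Spare wells can stay empty. Because the advantage is not established at mat3, she should also compare the share of known silencing genes in each class under both readouts.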